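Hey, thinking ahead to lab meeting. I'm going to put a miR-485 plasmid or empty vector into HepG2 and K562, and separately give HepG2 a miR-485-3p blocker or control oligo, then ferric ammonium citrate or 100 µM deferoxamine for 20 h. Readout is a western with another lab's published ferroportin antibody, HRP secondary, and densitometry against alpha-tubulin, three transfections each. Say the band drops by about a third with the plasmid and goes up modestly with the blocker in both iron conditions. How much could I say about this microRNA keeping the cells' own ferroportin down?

My first question is whether the band is ferroportin, since this membrane protein can blot awkwardly and publication doesn't guarantee antibody specificity. But an unrelated protein would have to fall with the microRNA in two cell lines and rise with its blocker. That is possible for another target, though it would be quite a coincidence. A constant contaminating band would instead shrink the apparent changes. Your iron treatments also offer a check, because ferroportin should be stronger with ferric ammonium citrate than with deferoxamine on the same blot. Ferroportin knockdown would confirm the identity, but I think mistaken identity is the less likely reading.

Next I ask whether the comparisons cancel everything else. Deferoxamine slows growth and could shift tubulin, but blocker and control oligo share that exposure. Likewise, empty vector shares the transfection stress. Tubulin would need to rise by about half relative to total protein to fake a one-third drop, which seems unlikely.

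The plasmid does differ from empty vector in potentially producing both the 5p and 3p strands at unnatural levels. However, the opposite response to a 3p blocker points to the cells' own 3p strand being active.

I would say that miR-485 overexpression lowers endogenous ferroportin by about a third, and that endogenous miR-485-3p modestly restrains it in HepG2 under both iron loading and depletion. In K562, you would have shown only that added microRNA can lower it. Direct targeting would need a 3′ UTR reporter with the site mutated, and an effect on iron export would need its own measurement.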